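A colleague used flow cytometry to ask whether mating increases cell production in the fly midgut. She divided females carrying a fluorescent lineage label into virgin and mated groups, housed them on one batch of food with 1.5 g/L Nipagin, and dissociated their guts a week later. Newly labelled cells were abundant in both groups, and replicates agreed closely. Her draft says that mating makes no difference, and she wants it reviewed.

The conclusion depends on the virgins having been unstressed, which a shared batch of food cannot ensure. Their vials can acquire microbial slime, probably because they contain no larvae to work the surface. Microbial stress can multiply stem cell divisions severalfold, enough to rival mating. The cytometer counts the resulting cells whatever prompted them, and replicates will agree if most virgin vials are affected.

She should house virgins exactly as before and look daily for a sticky sheen. If one develops, she should give both groups about 3 g/L Nipagin with equal solvent, and fresh vials every day or two. That concentration comes from practical experience without a controlled dose comparison, so she must check that the film disappears while survival and egg laying hold up. She should decide in advance to exclude slimy vials and report those exclusions by group.

Next, she should run the old and new conditions together, using vials as replicates. If virgin labelling drops and a gap opens, husbandry probably concealed the response to mating.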